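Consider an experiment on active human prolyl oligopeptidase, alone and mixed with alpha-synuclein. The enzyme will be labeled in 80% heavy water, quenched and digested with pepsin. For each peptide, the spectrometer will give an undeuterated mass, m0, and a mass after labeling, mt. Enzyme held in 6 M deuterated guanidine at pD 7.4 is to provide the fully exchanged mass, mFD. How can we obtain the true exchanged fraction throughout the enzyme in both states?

A peptide with N measurable amides, exchanged fraction f and label retention r gains approximately mt − m0 = 0.8Nfr daltons. A control with the same deuterium fraction and analysis gains mFD − m0 = 0.8Nr. Dividing gives f = (mt − m0)/(mFD − m0).

Because r differs between peptides, each must itself appear in the control. Yet this enzyme loses specific proline- and alanine-containing peptides in that guanidine solution, to an extent not yet known. One ordinary control therefore leaves their f undetermined.

Self-cleavage is one possible cause, and an active-site inhibitor is a workable response, with uncertain recovery. However, the catalytic serine peptide goes undetected when the enzyme is labeled with a covalent inhibitor bound, so an inhibited control may lack a different denominator.

It follows that we need two solvent-matched controls, with and without inhibitor, each compared with the undeuterated peptide list. If the uninhibited one is complete, it supplies every mFD. Otherwise, the inhibited one supplies those it restores, and the uninhibited one supplies the catalytic peptide's if detected. Where neither does, we examine inhibition and preparation and compare states using mt − m0.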